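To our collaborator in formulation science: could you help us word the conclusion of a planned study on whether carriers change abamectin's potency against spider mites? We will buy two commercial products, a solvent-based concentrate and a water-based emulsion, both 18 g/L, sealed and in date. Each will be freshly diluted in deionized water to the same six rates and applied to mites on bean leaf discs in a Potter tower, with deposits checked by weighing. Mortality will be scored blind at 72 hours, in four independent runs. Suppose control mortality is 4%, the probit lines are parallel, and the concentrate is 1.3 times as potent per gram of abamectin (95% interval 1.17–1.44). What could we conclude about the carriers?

The difference to be explained is 30 percent, with an interval from 17 to 44 percent, so we should ask what besides the carriers could move potency that far.

Control mortality of 4 percent is small and shared by both products. Blind scoring guards against biased counting, and four independent runs make one unlucky dilution an unlikely explanation. Unequal spraying large enough to matter should show up in the deposit weights. Parallel lines justify quoting a single ratio, although they would appear whether one product delivered abamectin better or simply contained more.

That brings us to the grams in the denominator, which come from the labels. Weighing a deposit tells us how much liquid landed, but not how much abamectin it held. For products this dilute, manufacturing tolerances are commonly around 15 percent either way. Bottles containing 20.3 and 15.6 g/L could both be sold as 18, and would produce your entire ratio. Being sealed and in date makes serious degradation unlikely without making their contents equal.

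Such opposite extremes would be unusual, but we hardly need them. A content difference of 17 percent would bring your lower limit down to one, and even 10 percent would shrink the estimate to about 1.18. Repeated runs from the same bottles cannot average this away. Solvent could quite plausibly improve penetration by 30 percent, but the two explanations are of comparable size. A threefold difference would have been another matter.

I would write, “The concentrate tested was 1.3 times as potent as the emulsion per labeled gram of abamectin (95% interval 1.17–1.44); this difference cannot be attributed to the carriers without verifying active content.” The one addition I recommend is a chromatographic assay of both bottles, so that you can recalculate the ratio on measured doses. I am quite sure that the study as planned supports a difference between these bottles while leaving its cause open.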